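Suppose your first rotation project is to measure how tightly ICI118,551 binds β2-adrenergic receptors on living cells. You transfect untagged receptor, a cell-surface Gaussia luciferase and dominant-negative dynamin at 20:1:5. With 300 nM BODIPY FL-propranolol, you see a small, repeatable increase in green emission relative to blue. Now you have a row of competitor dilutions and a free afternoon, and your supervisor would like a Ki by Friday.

Where does the plate spend its two hours? Most of you would leave it on the bench, reasoning that endocytosis is blocked. But closing a room's exit doesn't stop people coming in, and this signal grows with the number of surface receptors.

On the bench, your curve will climb at low ICI118,551 concentrations and only then fall. Perhaps this inverse agonist brings more receptors to the surface, although that idea is untested. Either way, a sigmoid cannot describe a hump, and erasing points or pinning the top won't rescue it.

So put the plate on ice for both hours. Then add 5 µM native coelenterazine, skip washing, and read 530 over 480 nanometers before it warms. Subtract your no-tracer wells and divide by the corrected tracer-only signal. You should see a steady decline, with its midpoint around 10 nM. Divide that IC50 by one plus tracer concentration over Kd, also measured cold, and you have Ki. Check that waiting longer doesn't change it.

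We know this for one receptor and one competitor. With another pair, run both temperatures side by side.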